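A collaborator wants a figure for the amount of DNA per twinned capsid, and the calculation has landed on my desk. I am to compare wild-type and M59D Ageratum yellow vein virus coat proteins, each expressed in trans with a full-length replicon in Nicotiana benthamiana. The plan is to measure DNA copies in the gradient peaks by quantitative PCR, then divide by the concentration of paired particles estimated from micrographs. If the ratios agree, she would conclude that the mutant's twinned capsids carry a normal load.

I should establish which pairs are geminate, by looking at their junctions, before dividing anything. In this expression system M59D gives a normal-looking gradient peak and abundant doubles, meaning two neighbouring isometric shells, but no detectable geminates. I could calculate a perfectly plausible DNA load for a kind of particle that I have no evidence is in the tube. The peak position won't warn me, because it mostly reflects the proportions of protein and nucleic acid.

My order of work will be this.

1. I will purify the two samples identically and dialyse the peak fractions.
2. I will adsorb 10 μL of each to a glow-discharged formvar/carbon grid for 5 minutes, then wash on water three times, for 15–20 seconds each time.
3. I will stain with 2% uranyl acetate for 15 seconds, blot, air dry and collect electron micrographs.
4. With the file names coded, I will mark a pair as geminate only when a straight line runs the whole width between its halves. Doubles and singles get their own columns.
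5. After decoding, I will compare the samples. Straight junctions confined to wild type mean an interface defect. Finding them in both calls for comparing frequencies, and finding them in neither sends me back to the preparation.

The control affects the arithmetic too. Wild type supplied this way makes many doubles alongside its geminates, and PCR measures DNA from the whole mixture. Dividing all that DNA by the geminates alone would give another wrong answer.

I expect a mixed wild-type sample and no geminates for M59D. I will then send her the particle classes and the DNA copies per volume of each fraction, and drop the comparison of DNA per twinned capsid.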